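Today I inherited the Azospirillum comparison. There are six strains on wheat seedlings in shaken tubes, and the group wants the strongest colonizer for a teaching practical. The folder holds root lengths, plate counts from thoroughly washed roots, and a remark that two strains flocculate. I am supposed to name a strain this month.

I wonder how much left with the wash. Flocculating strains might build thick layers that slough off, so cleaner roots could mean worse underestimates. That evidence comes from one Bacillus lineage, so I need my own photographs before and after rinsing.

I'll use just two slow dips throughout. Alongside direct counts, I'll shake each colonized seedling gently with a sterile neighbor in fresh medium for 48 hours, then count the neighbor's root bacteria. If I see heavy losses and the rankings split, I'll lean on how well each strain spread.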